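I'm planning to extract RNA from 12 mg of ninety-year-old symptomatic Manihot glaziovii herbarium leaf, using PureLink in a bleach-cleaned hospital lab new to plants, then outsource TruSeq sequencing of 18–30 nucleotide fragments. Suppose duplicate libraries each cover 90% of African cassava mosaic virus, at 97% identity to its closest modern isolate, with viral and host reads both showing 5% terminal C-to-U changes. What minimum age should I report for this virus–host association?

The age rests on whether the viral RNA was in the leaf when it was collected, so I'd first consider modern contamination. A cleaned lab new to plants is an unlikely source, but the sequencing provider may handle cassava, and duplicates from one extract would share anything introduced upstream. However, fresh RNA or misassigned reads should carry little damage. If they supplied most of your viral sequence, its terminal C-to-U rate would fall well below the host's, whereas both are 5%.

That comparison could mislead if library chemistry or natural 3′ uridylation gave both sets of reads similar mismatches regardless of age. You can check in your existing reads that C-to-U exceeds other substitutions and isn't confined to the last 3′ base. To overturn the result, though, you would need both that artefact and enough stray cassava virus to cover 90% of the genome twice. Infection of an already symptomatic leaf is much likelier.

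Nor is 97% identity suspiciously modern. It amounts to roughly 80 differences per genome component, and short-term substitution rates tend to overpredict divergence across decades. It is compatible with an old sample, although it cannot date one.

I'd report a minimum age of about ninety years, anchored to the collection date on the sheet, with the matching damage and duplicate coverage as authentication. African cassava mosaic virus was associated with Manihot glaziovii by that date, and the association may be considerably older.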